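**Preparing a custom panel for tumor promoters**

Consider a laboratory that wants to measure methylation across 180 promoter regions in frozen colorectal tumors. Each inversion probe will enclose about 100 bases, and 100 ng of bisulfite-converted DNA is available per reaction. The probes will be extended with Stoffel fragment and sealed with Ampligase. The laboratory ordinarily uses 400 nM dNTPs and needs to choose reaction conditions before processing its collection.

Supplying nucleotides generously can be counterproductive in this reaction: 500 nM dNTPs may return proportionally fewer reads with an insert than 5–50 nM. Because laboratories report differing results, the level should be confirmed locally.

Take 50 nM, with 16 hours of filling at 50 °C, as the baseline. Prepare paired captures of representative tumor DNA at 5, 50, 400 and 500 nM, and sequence them, as concentration alone cannot distinguish empty products from useful ones. Compare insert fraction and promoter coverage at a common depth. Process the collection at the best level, keeping 400 nM in a tie.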